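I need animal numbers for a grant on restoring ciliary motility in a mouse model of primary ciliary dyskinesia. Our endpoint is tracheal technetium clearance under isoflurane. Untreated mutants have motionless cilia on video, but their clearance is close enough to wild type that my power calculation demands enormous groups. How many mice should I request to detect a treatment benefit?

Change the endpoint before budgeting. Expiratory airflow carries tracer even under anesthesia, leaving only about a 20% deficit in mice with motionless cilia. Immediately after euthanasia, expect nearly 100%, because healthy cilia continue transporting while airflow ceases. Baseline subtraction cannot recover that gap, since breathing helps mutants far more than wild types.

Run a pilot with wild-type, untreated and treated animals. Overdose each with ketamine/xylazine, confirm death and promptly deposit about 150 nL of tracer near the bifurcation, keeping the intact body horizontal at 37°C. Start a 15-minute acquisition within 30 seconds and fit the early clearance slope. Reports from different groups are mixed, so the pilot must also establish that wild types stay near their live rate and untreated mutants fall near zero.

For 80% power at a two-sided 5% significance level, start from n ≈ 16 × (SD/Δ)² per group. SD is the pilot's standard deviation of slopes, and Δ is the smallest worthwhile treated-minus-untreated difference. Refine small estimates with a t-based calculation. Choose Δ conservatively, because clearance is not known to rise in proportion to partial ciliary rescue.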